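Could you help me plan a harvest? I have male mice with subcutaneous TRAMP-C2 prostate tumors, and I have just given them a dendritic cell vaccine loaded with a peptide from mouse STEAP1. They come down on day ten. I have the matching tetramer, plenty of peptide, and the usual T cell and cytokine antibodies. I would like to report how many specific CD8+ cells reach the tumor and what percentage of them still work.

Plan on two independent counts and a separate assessment of function. Dividing IFN-γ producers by tetramer binders will not reliably give the percentage that work. This early in a response to a self protein, tumor cells of the CD8+ lineage may stain poorly, probably because their receptors are scarce or of low affinity. Generous peptide can activate them anyway, and even feeble producers score positive, so your percentage could exceed 100 despite real dysfunction.

First, bleed each mouse, then perfuse it so that circulating cells do not contaminate the tumor. Take the spleen too, and allocate every tissue to both assays.

Second, stain one aliquot with tetramer without stimulating it. Culture its partner for five hours in roughly 1 µg/mL peptide, adding brefeldin A at one hour. Include CD107a antibody from the start and run a peptide-free control. Draw gates wide enough for responders that have lowered CD3 and CD8.

Third, remove background and display the counts next to each other. Calculate percent tetramer-positive divided by percent IFN-γ-positive. If blood sits around one and tumor falls below it, suspect that tetramer is missing infiltrating cells.

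Fourth, test sensitivity with serial tenfold peptide dilutions. Normalize each sample to its own highest dose and make sure the curve levels off. A tumor curve that sags at intermediate doses shows lower functional avidity.

Fifth, compare IFN-γ intensity, TNF-α coproduction, and CD107a among the IFN-γ-positive cells of each tissue. Include spleen, as even blood can be affected in tumor-bearing mice. Together with the titration, this answers your question about function.

Finally, digest spare spleen exactly like tumor to check for enzyme damage, and stain surface receptors on unstimulated cells to help distinguish density from affinity.

This pattern rests on narrow evidence, so let your own animals establish its direction and size. Long-exhausted or high-affinity cells may give higher tetramer counts, and both assays can overlook cells.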